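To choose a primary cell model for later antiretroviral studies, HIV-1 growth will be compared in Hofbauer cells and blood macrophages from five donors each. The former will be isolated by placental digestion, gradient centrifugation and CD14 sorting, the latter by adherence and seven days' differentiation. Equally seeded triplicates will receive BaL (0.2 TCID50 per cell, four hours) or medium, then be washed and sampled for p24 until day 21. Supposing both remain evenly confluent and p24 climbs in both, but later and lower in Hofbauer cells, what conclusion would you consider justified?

The p24 capsid protein in culture medium measures virus output from the whole well. BaL enters macrophages through CD4 and CCR5, and washing removes most of the inoculum, so p24 that climbs over the following days indicates new production. The timing and height of the curve depend on how many cells become infected, how much each releases and how readily infection spreads.

Output also depends on how many cells remain alive, so it is reasonable to ask whether infection simply kills more Hofbauer cells. To explain a severalfold gap, however, a large share of them would have to die. Macrophages divide little in culture, and dead ones generally round up and detach, so such losses would leave visibly thinned monolayers. These cultures were seeded equally and both stay evenly confluent. Macrophages also tolerate HIV-1 infection comparatively well, often producing virus for weeks. Any modest difference in survival is therefore unlikely to account for the later, lower curve.

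The justified conclusion is that both cell types support productive BaL infection, and that Hofbauer cells, as prepared here, are less permissive than monocyte-derived macrophages. The comparison should be made with five donors per group, averaging each donor's triplicates and comparing the time courses of log p24. The curves do not identify which step of replication is less efficient.

For the antiretroviral studies, blood macrophages are the more practical general model, since their earlier and larger signal allows a shorter assay and a wider range over which to measure inhibition. Hofbauer cells remain usable and are the appropriate choice when the question concerns drug activity in the placenta. In that case, sample later and express inhibition relative to untreated infected cells from the same donor.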